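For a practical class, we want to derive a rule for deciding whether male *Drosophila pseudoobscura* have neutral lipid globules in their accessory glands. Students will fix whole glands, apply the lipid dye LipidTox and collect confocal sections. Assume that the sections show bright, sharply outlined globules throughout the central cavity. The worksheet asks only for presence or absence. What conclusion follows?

The usual rule equates fluorescence with presence and darkness with absence, and its weakness lies in the second half. We can see why by following how an image forms.

1. A globule appears when it exists, takes up dye and can be imaged.
2. Darkness therefore means that at least one of those conditions failed, without telling us which.
3. This ambiguity matters in *D. willistoni*, whose globules are difficult to see with LipidTox in unopened glands but stain after puncturing. The wall probably restricts the dye, though opening could instead make the dense secretion easier to stain or image.
4. A dark whole gland thus counts as undetermined until opened glands, with their contents retained, are stained beside a known positive and any negative is checked with another dye.
5. Clearly stained globules, by contrast, mean that all three conditions were met.

The class's sections show bright, distinct globules, so step 5 applies. Either explanation in step 3 concerns missing signal, and here the signal is plain. Keep the glands whole and mark the worksheet "present".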